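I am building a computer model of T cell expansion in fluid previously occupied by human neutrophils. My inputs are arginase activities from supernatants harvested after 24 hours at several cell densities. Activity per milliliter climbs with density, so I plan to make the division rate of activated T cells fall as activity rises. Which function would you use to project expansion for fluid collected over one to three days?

Your 24-hour harvest is the telling detail. At that age, denser supernatants generally stimulate more, even with abundant arginase. A small stimulant is released within minutes, and arginine loss overtakes it only after roughly two to three days of conditioning. Your function would start with the wrong sign.

Collect at 30 minutes and 24, 48 and 72 hours for each density, with and without 1 mM nor-NOHA throughout. Measure proliferation relative to donor-matched activated controls. Fit stimulation from the inhibited samples and suppression from the paired differences. Estimate the crossover yourself, since its timing is thinly documented.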